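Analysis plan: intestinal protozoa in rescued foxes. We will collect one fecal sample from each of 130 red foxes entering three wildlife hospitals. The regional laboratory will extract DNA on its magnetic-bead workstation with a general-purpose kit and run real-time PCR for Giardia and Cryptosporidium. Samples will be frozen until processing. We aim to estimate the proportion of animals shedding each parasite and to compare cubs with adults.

Fecal PCR results arise from both the parasite DNA present and whatever accompanies it through extraction. In cats, direct bead extraction can leave inhibitors in nearly every sample, turning weak positives into negatives. Washing with chloroform:methanol removes lipids while leaving most DNA with the solids, and can cut the delay by roughly three to four cycles. Evidence is limited to one platform and does not establish performance in foxes, after freezing, or relative to bead beating and inhibitor-removal buffers. We will therefore pilot paired washed and unwashed aliquots, including known positives, stored like the survey samples.

The wash will be done before lysis, in a fume hood, using chloroform-resistant tubes.

1. Homogenize the feces and weigh out 100 mg.
2. Add 1 mL of chloroform:methanol (2:1 by volume).
3. Mix vigorously for 30 seconds and vortex for 10 seconds.
4. Centrifuge for 5 minutes at 2,000 rpm, adjusting if the solids do not separate.
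5. Discard both liquid phases as halogenated waste. Retain all solids, including any at the interface.
6. Dry at 40°C for 10 minutes, or longer if solvent remains.
7. Start the normal kit protocol with the dried solids.

We will add a fixed amount of control DNA, absent from the samples, to extract reactions and water reactions. ΔCt is the Ct with extract minus the mean Ct with water on the same run, since controls drift between runs. Percent recovery is approximately 100 × 2^(−ΔCt). Values of ΔCt above 1 indicate inhibition, and values above 3 indicate strong inhibition.

The spike cannot reveal DNA lost in washing, so adoption requires both a lower ΔCt and known positives that amplify at least as early. If adopted, the wash will apply to every sample regardless of consistency. Because many extracts may remain strongly inhibited, we will keep measuring ΔCt and dilute or repurify those extracts before scoring negatives and calculating prevalence by age.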